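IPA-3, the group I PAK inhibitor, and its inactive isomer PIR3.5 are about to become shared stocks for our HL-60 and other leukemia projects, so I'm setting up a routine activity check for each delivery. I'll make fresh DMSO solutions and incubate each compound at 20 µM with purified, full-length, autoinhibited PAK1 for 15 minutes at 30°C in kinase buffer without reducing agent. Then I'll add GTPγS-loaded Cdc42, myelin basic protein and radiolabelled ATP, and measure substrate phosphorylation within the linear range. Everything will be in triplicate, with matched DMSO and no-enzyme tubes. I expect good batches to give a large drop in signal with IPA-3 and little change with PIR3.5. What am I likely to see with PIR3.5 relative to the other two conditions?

What PIR3.5 does depends on whether anything in the tube lets it affect phosphorylation by another route. Like IPA-3, it is an aromatic disulfide, so it could in principle react with protein thiols, particularly without reducing agent. However, IPA-3 inhibition depends on covalent engagement of PAK1's regulatory region, and the isomer's different geometry is what makes it ineffective there. Myelin basic protein offers essentially no cysteine target. Cdc42 does have cysteines, but it arrives already loaded, and general thiol damage or aggregation is just what this control should reveal in a bad batch. Adding DTT to guard against that would destroy IPA-3's disulfide and spoil the check.

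The same chemistry makes reductant carried over from protein stocks worth considering. It would weaken IPA-3 inhibition without making PIR3.5 inhibitory, so it could not give you a false pass. DMSO can alter kinase activity, but your matched tubes account for that, and fresh solutions limit decomposition.

The activator could also matter, because IPA-3 works poorly once PAK1 is switched on. You are giving the compound 15 minutes with full-length, autoinhibited enzyme before Cdc42 arrives, which is the right order. The no-enzyme tubes account for background label, including any kinase contaminating the other proteins, and staying in the linear range keeps partial inhibition visible.

Finally, these compounds can have redox effects in leukemia cells that are unrelated to PAK. Those depend on cellular machinery absent from your tubes, and they do not undermine a biochemical batch check.

With good batches, you should therefore see PIR3.5 close to the DMSO signal and well above IPA-3, which should fall substantially towards the no-enzyme background. Run the check as you have planned it.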